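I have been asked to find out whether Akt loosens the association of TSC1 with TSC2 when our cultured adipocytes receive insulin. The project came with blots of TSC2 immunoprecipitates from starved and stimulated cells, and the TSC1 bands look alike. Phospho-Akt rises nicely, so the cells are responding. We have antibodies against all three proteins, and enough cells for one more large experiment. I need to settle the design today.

My usual move would be another TSC2 pulldown, but that averages over every complex in the cell. If Akt holds 1% of them and half of those lose TSC1, the band drops by 0.5%. I would never see that.

So the cells should go into an Akt pulldown. I need a pan-Akt antibody, since a phospho-specific one would miss the starved baseline. I'll allow milligrams of lysate per condition, add phosphatase inhibitors, and check on a small portion that binding survives my detergent.

Then I'll blot for Akt, TSC2 and TSC1 beside inputs and an IgG control, exposing the eluates separately. The number I care about is TSC1/TSC2. If it falls while TSC2/Akt holds steady, the material on Akt has changed composition. If both subunits fall together, Akt is just holding less complex.

The published support is mostly semiquantitative blotting from one laboratory, so I'll want repeats and an Akt inhibitor later. Even then, Akt might simply prefer TSC2 that is already free, and I won't know how much this pool matters downstream.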